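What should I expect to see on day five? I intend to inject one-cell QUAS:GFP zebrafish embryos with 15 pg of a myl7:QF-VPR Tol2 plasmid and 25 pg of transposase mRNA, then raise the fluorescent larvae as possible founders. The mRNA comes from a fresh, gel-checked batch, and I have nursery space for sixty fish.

Degraded transposase mRNA is the common fear, but yours is fresh and checked. You are also installing a strong activator permanently, and such proteins can sicken an animal when produced throughout the body, leaving mainly weak expressers to breed. Under the ubiquitin promoter, your dose of Gal4-VPR would kill almost all embryos, and even the much better tolerated QF-VPR gives founders only with difficulty.

That problem depends on widespread expression. Your myl7 promoter confines the driver to heart muscle, and heart-specific QF-VPR is known to be both strong and well tolerated.

Expect mostly healthy larvae, ordinary injection losses, and green patches in many hearts, since injected fish are mosaic. Inject as planned, raise the sixty with the best cardiac labelling, and outcross them to identify founders.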